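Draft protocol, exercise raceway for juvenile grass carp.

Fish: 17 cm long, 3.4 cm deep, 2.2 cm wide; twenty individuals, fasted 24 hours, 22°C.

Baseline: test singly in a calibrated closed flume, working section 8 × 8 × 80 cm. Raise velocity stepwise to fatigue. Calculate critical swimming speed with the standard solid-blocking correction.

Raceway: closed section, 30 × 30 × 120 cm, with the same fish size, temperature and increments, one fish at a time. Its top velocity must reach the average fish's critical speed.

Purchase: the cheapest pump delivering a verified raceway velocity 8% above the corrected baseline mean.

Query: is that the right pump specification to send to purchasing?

The conventional expectation is that corrected critical speed belongs to the fish and transfers between flumes. An 8% margin would then suffice. Could the average fish instead outswim this pump?

Temperature, size and increments match, so I set those aside. Fish swim singly, so drafting is irrelevant. The raceway velocity will be verified, which covers pump losses.

Is blocking the problem? An elliptical fish of these dimensions has a cross section near 5.9 square centimetres. That fills about 9% of the small flume and under 1% of the raceway. The standard correction adds several percent to the baseline. It accounts for water accelerating around a rigid body. It does not account for restricted swimming movements.

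Are those movements restricted here? The baseline flume is less than half a body length wide. A centred fish has about 3 cm on each side. Steady tail beats span roughly a fifth of body length, or 3.4 cm, so they fit. But near fatigue, carp shift to bursting and coasting. That takes wider strokes and room to surge forward and drift back. The small flume is under five body lengths long. The raceway offers seven, with nearly four times the width. Fish there can probably sustain this gait longer and complete further increments.

Could the narrow flume flatter them instead? They might shelter in slow water by the walls. But the raceway has walls and corners too. I think higher performance in the raceway is more likely. I cannot give the size of the gain, but it could well exceed 8%, which may be less than one velocity step.

I would not send this specification yet. First measure critical speed in a section with the raceway's dimensions, using a borrowed flume or a rented pump strong enough to fatigue every fish. Then specify an adjustable pump that exceeds the upper confidence limit of that mean.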